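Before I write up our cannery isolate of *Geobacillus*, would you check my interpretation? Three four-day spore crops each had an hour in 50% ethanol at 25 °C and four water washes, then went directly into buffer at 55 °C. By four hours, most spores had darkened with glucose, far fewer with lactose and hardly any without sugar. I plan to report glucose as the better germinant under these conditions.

Counts like yours arise from two events: a pretreatment activates the spores, and a sugar then triggers them. They can mislead when ethanol-purified spores are also heated at 100 °C for 30 minutes, because that sequence nearly eliminates the sugar response although either step works alone.

Your spores went straight from their washes into the assay, so ethanol was their only activation. Your reading stands. Calculate the germinated fraction for each crop, show the sugar-free controls alongside, and report that glucose outperformed lactose at four hours.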